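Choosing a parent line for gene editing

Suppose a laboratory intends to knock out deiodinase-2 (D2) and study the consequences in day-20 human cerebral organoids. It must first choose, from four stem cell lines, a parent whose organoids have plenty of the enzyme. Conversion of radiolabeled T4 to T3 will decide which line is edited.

Screening culture medium could eliminate every suitable parent, because young organoids release no detectable labeled T3 despite having active D2. Their sonicates reveal it.

Sonicate organoids of identical age on ice. Incubate with dithiothreitol and freshly purified outer-ring-labeled T4, at 0.5 µM for every line, keeping product formation linear. Separate the products and subtract tissue-free blanks. Activity is twice the fraction of counts in T3, times pmol T4, divided by mg protein and hours.

This measures enzyme capacity, leaving production in living cells open. Edit a line whose sonicates show clear, reproducible activity.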